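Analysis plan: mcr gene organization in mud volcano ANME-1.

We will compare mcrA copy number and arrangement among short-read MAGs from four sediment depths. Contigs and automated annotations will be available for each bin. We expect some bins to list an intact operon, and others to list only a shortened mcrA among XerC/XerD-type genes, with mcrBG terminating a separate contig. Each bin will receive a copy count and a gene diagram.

Counts will rest on contig DNA. ANME-1 bins annotated with only a truncated mcrA can contain a further, unannotated fragment beside mcrBG, so tallying annotations risks losing a locus and drawing the wrong gene into the operon.

We will first record the length and neighbors of each annotated mcrA, taking about 1.7 kb as full length. The decisive step will be to extract all sequence between mcrBG and the contig end and query it with a complete McrA using tblastn. Any hit will be aligned, together with the short gene, to the same reference.

Complementary pieces at contig ends will be scored as consistent with one split gene. Pieces that share reference positions but differ in their neighbors will be scored as two presumptive copies, one truncated and one expected to be full length. Co-binned strains can produce the same pattern, although one ANME-1 species does carry both copies on a single scaffold.

Bins with insufficient sequence will receive no count. For bins supporting two loci, we will draw the short gene separately and assign the recovered fragment to the operon.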